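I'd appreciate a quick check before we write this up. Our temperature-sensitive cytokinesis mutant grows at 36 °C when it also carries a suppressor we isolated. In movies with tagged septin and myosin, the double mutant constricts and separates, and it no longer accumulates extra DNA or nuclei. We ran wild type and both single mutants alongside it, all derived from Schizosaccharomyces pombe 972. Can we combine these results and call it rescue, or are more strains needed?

Results like these arise when cells finish each division, so nuclei and DNA stop piling up and colonies grow. Such agreement can mislead in W303 budding yeast, where repairing the truncated BUD4 gene for filming can change the suppression itself. Your cells are fission yeast, with no such truncation or repair, so your four strains suffice. Compare septin behavior, constriction, separation and growth with the controls at 36 °C across independent cultures. If the original mutant fails and the double resembles wild type, combine the results and report rescue.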